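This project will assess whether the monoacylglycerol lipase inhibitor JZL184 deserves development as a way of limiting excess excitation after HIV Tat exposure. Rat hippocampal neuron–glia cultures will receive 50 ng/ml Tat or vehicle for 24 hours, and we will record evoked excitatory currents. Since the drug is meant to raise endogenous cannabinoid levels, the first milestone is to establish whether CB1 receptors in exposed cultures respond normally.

The milestone will rest on treated-versus-control comparisons of 2-AG curves (0.05–10 µM, 0.5 Hz) and THC responses (0.1–1 µM, 0.1 Hz). At these synapses, at least one Tat preparation weakens both responses without moving the WIN55,212-2 curve, so that standard agonist could falsely reassure us. The 2-AG deficit persists despite JZL184. Because laboratories report differing outcomes, we will test all three agonists in our own sister cultures. If 2-AG and THC responses are reduced, we will mark the milestone as failed and assess the drug against a weakened receptor.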